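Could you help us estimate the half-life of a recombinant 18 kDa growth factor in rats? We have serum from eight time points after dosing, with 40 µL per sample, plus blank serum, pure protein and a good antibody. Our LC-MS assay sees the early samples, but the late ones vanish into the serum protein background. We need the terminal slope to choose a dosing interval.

Your slope depends on those late samples, so first remove the background without losing the growth factor.

1. Precipitate with 60% acetonitrile, diluting only with water. Use 40 µL of serum, 40 µL of water and 120 µL of acetonitrile. Saline or buffer can drag a small protein down with albumin, leaving your late points undetectable. Dropping to 50% leaves more background. Leave out urea, as acetonitrile already loosens protein structure.
2. Mix, sonicate in a 20 °C bath for 10 minutes, and pellet at 12,000 × g for 10 minutes. Vacuum-dry the supernatant, then digest it.
3. Rehearse on spiked blank serum before using the time course, since these conditions are unproven for your protein. Cover 45–70% in steps of five, tracking albumin by gel and your protein by immunoblot in pellet and supernatant. If they never separate, use more water.
4. Check recovery and precision at low and high concentrations with intact protein. Individual readings may vary by about a third.
5. Fit log concentration against time using only quantifiable terminal points. With natural logarithms, the half-life is ln(2) divided by the slope's magnitude.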